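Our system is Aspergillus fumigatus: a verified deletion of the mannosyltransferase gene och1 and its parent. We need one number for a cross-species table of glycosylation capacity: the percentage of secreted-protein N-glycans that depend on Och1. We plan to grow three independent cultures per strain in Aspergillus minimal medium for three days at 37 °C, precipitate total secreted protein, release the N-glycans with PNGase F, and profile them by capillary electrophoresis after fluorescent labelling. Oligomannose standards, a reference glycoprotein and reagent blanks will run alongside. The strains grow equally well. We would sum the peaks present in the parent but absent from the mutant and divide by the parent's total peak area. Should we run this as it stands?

The calculation requires that peaks missing from the mutant represent Och1 products, that those products are counted fairly, and that their share reflects the organism's capacity.

The verified deletion and equal growth address strain identity and gross growth effects. Blanks identify reagent peaks, while the standards and reference glycoprotein check migration, release and labelling. Each glycan receives one label at its reducing end, so peak area approximates molar abundance.

Detection need not be equally good in both strains, however. Och1 initiates outer chains, so any long, heterogeneous products will belong to the parent and may spread into a low tail that peak counting misses. Short products may instead migrate with Och1-independent glycans of the same size, leaving a peak reduced but still present. Both effects make the proposed sum an underestimate. Comparing whole normalized traces recovers some of this loss without extra cultures.

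The remaining issue is whether the parent displays its capacity in this culture. Medium determines which proteins are secreted and can alter mannosyltransferase activity and sugar donor supply. Three days also gives secreted mannosidases and proteases time to remove extended glycans or their carriers, making the parent resemble the mutant. Equal growth does not exclude this, since it is just as compatible with Och1 being barely used in minimal medium. None of the analytical controls tests it, and three replicates would share the same bias.

The result could therefore be a reproducible value near zero for a fungus that makes appreciable Och1-dependent glycans under other conditions. In a cross-species table, that would be misread as a lack of capacity.

The plan should not run unchanged. First, grow both strains in a rich medium as well, harvesting during active growth and processing uninoculated medium to reveal any glycans it contributes. Second, calculate the parent's excess over the mutant across the whole normalized profile, including the late tail. Enter a single figure only if the two conditions agree, and otherwise report both values with their culture conditions.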